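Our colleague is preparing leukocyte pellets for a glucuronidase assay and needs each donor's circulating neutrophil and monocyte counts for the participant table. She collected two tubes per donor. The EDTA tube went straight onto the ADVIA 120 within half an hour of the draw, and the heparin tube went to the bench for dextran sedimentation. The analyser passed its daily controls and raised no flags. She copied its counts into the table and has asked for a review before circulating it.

The table can go out as it is. The question worth asking about any ADVIA differential in a project like this is whether the cells were isolated before they were counted. Dextran sedimentation and density separation make neutrophils release myeloperoxidase, and the analyser then places some of the weakly stained cells in its monocyte gate. A differential run on an isolated suspension would therefore need replacing with a microscope or flow cytometry count.

Here, the measured tube held fresh, unprocessed blood. Only the other tube met dextran, and nothing done to it could affect the cells that the analyser saw. The table also describes the donors' circulation, which is exactly what a whole-blood differential measures.

She should use the reported neutrophil and monocyte values in the ordinary way. Each absolute count is the total leukocyte concentration multiplied by the corresponding fraction. With the controls passed and no flags raised, these entries need no correction or extra staining. A caption stating that they are automated counts on fresh EDTA blood is sufficient.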